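A small helical protein carrying a grafted binding motif can stay folded when heated and still barely bind its target. Possibly its helices sit in the wrong arrangement, since a distant crosslink can greatly strengthen binding. Designers must therefore select by measured affinity.

Similarly, a trace of soap-like additive can stop light scattering from rising in a thawed protein solution while rescuing almost nothing. The aggregates have already formed, and have merely stopped growing. Only measuring soluble protein reveals the loss. Both convenient readings demand less than real success does.

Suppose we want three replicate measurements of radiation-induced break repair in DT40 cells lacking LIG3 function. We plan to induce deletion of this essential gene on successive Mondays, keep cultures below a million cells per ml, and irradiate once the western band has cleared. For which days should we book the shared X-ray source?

This schedule also rests on an undemanding test, since a protein can bind antibody without sealing DNA. Like heat stability or a flat trace, the band may overstate what works. Ligation can collapse by days 2 to 3 while the band persists beyond the onset of apoptosis, around day 4. All three replicates would then miss the window. The mismatch is unexplained and laboratories report mixed results, so run a pilot before booking.

Sample induced and control cultures daily through day 5, adding day 3.5. Score apoptosis, and test whole-cell extracts for joining of linearized plasmid. This reaction mainly reports LIG3, although LIG1 and LIG4 support repair in living cells. Book the interval after activity bottoms out and before apoptosis rises, typically days 3 and 3.5, even if the band remains.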